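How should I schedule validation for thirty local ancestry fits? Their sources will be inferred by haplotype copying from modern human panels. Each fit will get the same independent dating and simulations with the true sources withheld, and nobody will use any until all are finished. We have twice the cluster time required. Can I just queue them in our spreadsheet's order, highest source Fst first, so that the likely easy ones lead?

Best answer: Running out of time is the standard worry, and your allocation covers that.

Calling them "easy" does judge an indirect measurement by the gap between its targets, which the references may not capture. Panels equally related to both sources separate them badly, which is probably why source Fst can barely track expected accuracy. Rst, the contrast in the panels' relatedness to the two sources, does a little better. Some of your leading fits may well be poor.

To do harm, though, that ranking would have to decide which fits get checked or believed. Yours all get identical checks before use, so any order produces the same conclusions. Submit the queue as it stands.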